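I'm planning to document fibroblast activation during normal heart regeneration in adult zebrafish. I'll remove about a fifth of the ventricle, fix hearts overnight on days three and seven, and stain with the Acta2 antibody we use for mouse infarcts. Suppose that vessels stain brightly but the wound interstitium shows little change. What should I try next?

Bright vessels would show that the stain works, so consider the assumption that it means the same thing in a different animal. Which cells a marker selects depends on the setting. The G42 mouse line labels fast-firing neurons in one part of the cortex and a slower population in another.

Your move from mouse to fish is such a change. The direction of the error has to be known from the fish itself: after resection, fibroblasts multiply and induce postnb and fn1a/b without detectably inducing acta2. You would wrongly call them quiet. Nor would blocking regeneration with GM6001 provide a positive control, because the extra Acta2-positive cells that it produces lack a col1a2 fibroblast reporter.

Change the readout, since Acta2 counts don't track activation here. Label fibroblasts with a col1a2 reporter, and use fli1a to separate out endocardium. Compare their abundance, and their postnb and fn1a/b expression, with uninjured hearts on both days. Describe any stray interstitial Acta2-positive cells as unidentified, and resist calling them "myofibroblast-like".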